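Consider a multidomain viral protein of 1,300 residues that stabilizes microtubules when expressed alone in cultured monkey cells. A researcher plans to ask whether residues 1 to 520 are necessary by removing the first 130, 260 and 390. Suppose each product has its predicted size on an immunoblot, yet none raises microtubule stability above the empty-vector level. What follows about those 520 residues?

Each reading arises from two changes at once: sequence is lost, and a new protein is made. Inactivity could come from either. Nested constructs can share a defect, so three failures cannot separate these explanations. Indeed, one herpesvirus construct shows that deleting further can partly restore function, for unknown reasons. Necessity means that the remainder cannot work alone, so remove all 520 residues and test that directly. If independent clones reproducibly beat empty vector, call the region dispensable in this assay. Infer support for a requirement only if the remainder accumulates, appears folded and fails multiple endpoints.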